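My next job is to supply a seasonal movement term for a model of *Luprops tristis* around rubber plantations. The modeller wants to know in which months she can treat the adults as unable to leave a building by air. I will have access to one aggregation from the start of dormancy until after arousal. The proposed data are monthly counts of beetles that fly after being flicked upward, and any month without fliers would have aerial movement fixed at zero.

Those zeros would be the weakest part of her model. Fully dormant adults of this species do not fly when tossed, but they take off en masse from a wet tile. I could hand her months of apparent incapacity in beetles that are able to leave. Lamps or bait will not help, as they ignore both.

So I need an earthen tile in a plastic tray, touching no wall, with water added until it is half covered and the exposed part forms an island. Each month I will put 20 randomly collected beetles on it and record takeoffs and the number tested. There is no established waiting time, so I will run a pilot and set my cutoff well past its slowest departure.

Beetles that remain get entered as "no flight seen." If a whole batch remains, I will check the arrangement with active adults and dissect dormant ones before suggesting muscle loss.

Takeoffs will show ability, without telling us how often undisturbed beetles leave. For every month with tile flights, I will tell her to keep aerial movement possible.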